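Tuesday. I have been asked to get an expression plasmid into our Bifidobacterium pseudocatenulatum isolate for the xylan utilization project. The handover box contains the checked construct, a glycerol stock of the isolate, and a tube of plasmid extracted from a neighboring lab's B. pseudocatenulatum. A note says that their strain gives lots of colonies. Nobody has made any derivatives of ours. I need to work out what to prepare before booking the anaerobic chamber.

That tube is tempting, but colonies in their strain tell me little about ours. Their DNA carries their methylation, and I have no evidence that it covers our restriction sites. I can't even call it better than nothing, because a mismatched prep can transform worse than an unmethylated one. With no donor derived from our isolate and no methylomes to compare, I'll put the construct into dam⁻ dcm⁻ E. coli and purify it afresh. The penalty isn't certain for any given pair, so I'll reconsider their prep only if it beats mine, microgram for microgram, in our cells.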